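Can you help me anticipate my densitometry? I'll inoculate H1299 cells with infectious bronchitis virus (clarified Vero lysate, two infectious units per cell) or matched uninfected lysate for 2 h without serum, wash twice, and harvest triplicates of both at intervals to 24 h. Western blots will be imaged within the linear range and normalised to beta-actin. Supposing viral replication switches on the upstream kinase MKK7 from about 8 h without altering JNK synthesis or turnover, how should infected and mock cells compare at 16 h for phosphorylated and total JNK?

MKK7 phosphorylates JNK that is already present, so I expect it to change the phosphorylated fraction without changing the pool. At two infectious units per cell, roughly 86% of cells would be infected initially if the titre applies to H1299, which is ample for a whole-lysate signal.

I do wonder whether Vero debris, serum withdrawal and washing could activate JNK by themselves. They could, but the mock receives all three and is harvested at the same time. The cancellation is imperfect, because infected Vero lysate may contain cytokines or damage products that uninfected lysate lacks. To mislead me, though, that difference would have to survive two washes and sustain signalling for about 14 h. Such responses usually peak within an hour or so and fade, and the early harvests would distinguish them from a rise beginning at 8 h.

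The other comparison is with actin, which corrects loading only if infection leaves it representative of cell protein. Advanced cytopathic effect could cause detachment or actin cleavage. Losing whole cells removes JNK and actin together, however, and a false twofold rise would require selective loss of half the actin, which seems unlikely at 16 h. It would also raise apparent total JNK, while the ratio of phosphorylated to total JNK would be unaffected.

At 16 h, I therefore expect clearly more phosphorylated JNK relative to actin in infected cells, in the bands near 46 and 54 kDa, with mock cells near baseline. Total JNK relative to actin should be about equal in the two groups. The phosphorylated-to-total ratio should rise by about the same factor as the phosphorylated signal, although the information given does not fix that factor.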